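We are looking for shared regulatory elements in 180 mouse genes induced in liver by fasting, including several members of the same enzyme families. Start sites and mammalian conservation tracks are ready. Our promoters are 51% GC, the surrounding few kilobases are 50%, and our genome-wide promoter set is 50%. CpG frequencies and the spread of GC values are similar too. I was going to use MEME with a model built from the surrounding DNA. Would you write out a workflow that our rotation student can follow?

Your single local background is suitable. It would be risky for an unusually AT-rich set, where the model treats real AT-rich sites as expected and discovery needs a second run against all promoters. Your sequences already resemble mouse promoters in general, so that run would ask almost the same question again. The student can follow the standard route.

1. Keep one representative of each group of recent duplicates, so that shared ancestry is not mistaken for shared regulation.
2. Train the background on the surrounding few kilobases. Run MEME on the 200 bases before each start site, and then on 500. The shorter window goes first because extra sequence can dilute a signal.
3. Run Weeder as well, and add its candidates to the list.
4. Mask the strongest motif and search again for weaker ones, masking an equal length in the controls.
5. Scan the promoters with the candidates and with known matrices. Loosen a score cutoff only when the peak near the start grows while distant matches barely increase.
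6. Assess position by counting k sites in the proximal window and m in an equally long window immediately upstream. Apply a one-sided binomial test with k + m trials and probability 0.5.
7. Assess enrichment with 10,000 shuffles that preserve dinucleotides. Divide the real count by the shuffled mean for fold enrichment. The p value is the proportion of shuffles with at least the real count.
8. Assess conservation with a one-sided rank-sum test of site bases against the remaining promoter bases.

Correct all three tests for the number of motifs, and rank highest those that pass them all. Look at position plots before dropping any others, as a sharp peak can disappear in a broad window. Finally, see whether these settings recover established fasting elements, such as PPARα or CREB sites, before reading much into an absence.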